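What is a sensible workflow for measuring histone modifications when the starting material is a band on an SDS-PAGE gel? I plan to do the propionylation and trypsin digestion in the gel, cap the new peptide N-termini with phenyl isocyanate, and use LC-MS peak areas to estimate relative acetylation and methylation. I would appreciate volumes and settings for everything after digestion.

Propionylated histone peptides recovered from a gel are only partly labeled by the usual in-solution dose of phenyl isocyanate (PIC). After 3 µl of 1% for 60 minutes, an appreciable fraction still has a free N-terminus, and that material contributes nothing to the labeled peaks you integrate. The main adjustment is therefore to use 5% PIC and allow 90 minutes.

1. Extract the gel pieces first in 50% and then in 100% acetonitrile. Skip any formic acid in your normal extraction protocol, as PIC needs unprotonated amines.
2. Reduce the volume to under 3 µl and top up to 9 µl with water. Adding 1 µl of 1 M triethylammonium bicarbonate brings the pH to 8.5.
3. Make a fresh 5% (v/v) solution from 5 µl of PIC and 95 µl of acetonitrile. PIC is toxic if inhaled, so do this and the next step in a fume hood.
4. **Add 3 µl of the 5% solution to your 10 µl sample and incubate at 37 °C for 90 minutes.**
5. Add 8 µl of 1% trifluoroacetic acid, then desalt.
6. Elute over 50 minutes with 10–45% solvent B (80% acetonitrile, 0.1% formic acid). The labeled H3 73–83 forms resolve better on this gradient than on 0–35%.
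7. Set N-terminal PIC (+119.0371 Da) as a variable modification in your search. If you make it fixed, unlabeled peptides vanish from the results even though they are in the sample.

Expect more extensive capping with these conditions, but don't assume that it is complete, which is why the search setting matters. Keep the established 1% recipe for any histones you digest in solution, and write 5% for 90 minutes into your protocol for gel bands.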